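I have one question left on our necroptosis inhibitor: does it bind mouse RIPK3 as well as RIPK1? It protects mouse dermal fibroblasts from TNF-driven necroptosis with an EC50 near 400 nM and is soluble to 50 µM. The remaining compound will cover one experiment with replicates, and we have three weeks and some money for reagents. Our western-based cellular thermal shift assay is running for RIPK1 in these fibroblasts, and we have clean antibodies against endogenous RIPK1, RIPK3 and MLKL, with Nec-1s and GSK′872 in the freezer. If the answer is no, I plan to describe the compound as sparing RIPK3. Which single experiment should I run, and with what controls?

Protection at 400 nM cannot separate the two kinases, because blocking either can stop TNF-driven necroptosis. You also want to say that the compound spares RIPK3 if the result is negative, so your one experiment must make a negative meaningful.

The thermal shift assay is tempting because it already runs in your cells. Your antibodies are clean, solubility leaves plenty of room, and cellular protection suggests that the compound gets in. None of those is the obstacle.

But that assay reports binding only when a ligand changes the temperature at which the protein aggregates. You have established this for RIPK1, and RIPK3 need not behave alike. Aggregation of full-length RIPK3 could be governed by its partners or by regions outside the kinase domain, leaving an occupied pocket invisible. Would GSK′872 rescue the interpretation? If it gave no shift, you would have spent your compound on an unreadable result. If it did shift RIPK3, a different ligand could still bind without doing so.

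We therefore need a signal that follows occupancy itself. Displacing a tracer from the ATP pocket provides that, and a failure to displace puts a limit on affinity. It could miss a remote binding site, but that is a smaller risk, since even inhibitors using the adjoining back pocket generally compete. Species matters more, because commercial kinase assays usually use human proteins, and RIP kinase inhibitors can distinguish sharply between human and mouse.

I would spend the money on one competition binding experiment with recombinant mouse RIPK3 and mouse RIPK1 side by side, using a replicated dilution series up to about 30 µM against matched vehicle, with tracer near its dissociation constant. Before committing your compound, require GSK′872 to displace tracer from RIPK3 and Nec-1s from RIPK1, each serving as the other kinase's negative control. Include wells without kinase to reveal signal interference. If RIPK1 binds and RIPK3 does not, report that it spares the mouse RIPK3 ATP site in vitro up to the tested concentration. I am fairly confident this will give a defensible answer, although I cannot predict which one.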